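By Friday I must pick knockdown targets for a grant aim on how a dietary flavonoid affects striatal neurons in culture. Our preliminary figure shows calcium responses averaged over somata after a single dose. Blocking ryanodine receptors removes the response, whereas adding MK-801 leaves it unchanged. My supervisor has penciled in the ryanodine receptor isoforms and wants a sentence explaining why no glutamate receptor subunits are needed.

The usual move is to discard whichever receptor's antagonist did nothing, but somatic averages can miss NMDA receptor influx altogether. Release can dominate the cell body while plenty of calcium enters elsewhere, probably through dendrites. I will therefore examine neurites and the whole cellular field alongside somata over several doses, then check the negative result using ⁴⁵Ca uptake, with and without MK-801 and corrected for matched controls. Meanwhile, GluN1 stays among the targets, and my sentence will say that the somatic response requires stores while NMDA receptor involvement remains open.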